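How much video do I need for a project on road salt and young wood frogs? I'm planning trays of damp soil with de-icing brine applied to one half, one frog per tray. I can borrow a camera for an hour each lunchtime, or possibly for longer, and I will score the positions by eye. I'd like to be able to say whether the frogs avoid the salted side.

Borrow it for about 24 hours per run, and make sure it can film in infrared overnight. If a lunchtime session found nothing, you could only say that you detected no avoidance in that hour.

The warning comes from juvenile common toads on pesticide-sprayed sand. They spend about half their first hour on products they clearly avoid over a whole day. That isn't established for wood frogs, salt or soil, but you can check. Record a day-long pilot with a treatment you expect them to avoid, and compare each frog's first hour with its full day. Similar avoidance in both would support short sessions for that treatment and setup.

You needn't watch all the footage. Pause it every 15 or 60 minutes and note the side, skipping boundary positions. In toads this hardly changes the group mean, though a marginal result can lose significance. Calculate 100 × salted / (salted + clean) counts per frog and use a Wilcoxon signed-rank test against 50%.

Check unsalted trays for side bias first, then plan on lunchtime-to-lunchtime runs.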